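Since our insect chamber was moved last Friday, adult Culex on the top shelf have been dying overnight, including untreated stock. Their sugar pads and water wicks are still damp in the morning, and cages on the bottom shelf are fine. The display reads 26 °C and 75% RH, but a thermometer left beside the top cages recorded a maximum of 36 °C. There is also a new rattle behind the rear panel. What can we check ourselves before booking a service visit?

The top shelf is probably overheating because a circulation fan was loosened or obstructed during the move. The display only reports conditions at its sensor. Move the cages down or elsewhere now, then check:

1. Are the internal vents clear, with air flowing? Hold a tissue strip at each, pressing the door switch if fitted.
2. With the chamber unplugged, can you see a loose fan, guard or duct, or a cable touching the blades? Secure anything readily accessible.
3. Is the chamber level, out of sunlight and far enough from the wall?
4. When does the heat peak? Log both shelves for 24 hours. Peaks during lights-on suggest lamp heat.

Book service if the fan stalls, the rattle persists or the shelves still differ by more than about 2 °C.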